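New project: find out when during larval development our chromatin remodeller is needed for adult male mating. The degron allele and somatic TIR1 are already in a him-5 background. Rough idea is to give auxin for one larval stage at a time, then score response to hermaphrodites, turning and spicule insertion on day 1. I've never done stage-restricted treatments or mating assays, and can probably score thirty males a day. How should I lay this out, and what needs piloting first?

I'd start with two broad windows, L1 to L2 and L3 to L4, then split whichever gives a defect. Include ethanol vehicle, continuous auxin and adult-only auxin groups, plus TIR1-only males on auxin. Late larvae are my bet, since much of the mating circuitry differentiates then.

Pilot the mating assay first, practising until about 80% of control males respond. Check that untreated degron males mate well, since TIR1 can cause leaky degradation, and that continuous auxin gives a defect. If that arrests growth, start later or lower the dose. Next, measure loss and recovery at each stage by fluorescence or western. Depletion often takes an hour or two, but recovery can take days, so an L2 treatment may also cover L3, and an L4 treatment may last through your mating test. Count each window as the whole time the protein is low. Try 0.1, 0.3 and 1 mM auxin and use the lowest dose that clears the protein. If recovery is too slow, start auxin at successively later stages and leave it on, which tells you when the requirement ends.

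At 20°C, moults fall roughly 16, 25, 34 and 46 hours after feeding synchronised L1s, but transfer by anatomy because depletion may delay development. Wash three times in M9 when leaving auxin, and handle controls identically. Keep late L4 males away from hermaphrodites overnight.

For scoring, put one male on a fresh 5 mm lawn with 10 to 15 young adult unc-31 hermaphrodites, which keep still. Watch blind for ten minutes, recording response, the fraction of good turns and insertion. Insertion is hardest to see, so filming helps, and overnight cross-progeny tests are a useful backup. Run five males from each of the six groups daily for five or six independent days, giving 25 to 30 per group, enough for large effects.

Afterwards, check crawling and examine rays and spicules by DIC, since a malformed tail could explain all three defects. Behaviour can lag protein loss by many hours, so before ruling out an adult role, keep some adult-only males on auxin until day 2 and score them against age-matched controls.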